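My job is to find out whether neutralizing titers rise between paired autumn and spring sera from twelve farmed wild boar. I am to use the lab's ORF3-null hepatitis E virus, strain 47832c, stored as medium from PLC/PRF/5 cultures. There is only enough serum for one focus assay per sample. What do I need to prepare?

I need accessible capsids, and losing ORF3 does not give me those. These cells release the mutant inside a quasi-envelope that keeps anti-capsid antibodies away. If I used the medium directly, both seasons would look negative and the sera would be gone. So I will strip it as I would wild type: clarify, incubate in 1% sodium deoxycholate at 37°C for 2 hours, and ultrafilter at a 50,000 molecular weight cutoff. Then I will titrate the recovered virus and run each pair side by side, in fourfold dilutions, against the same infectious dose.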